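Death in blood serum seems to show that a probiotic E. coli strain is safe. However, a strain killed after growing in rich broth can multiply in serum after growing in glucose minimal medium. The assay is unchanged, and the mechanism is unknown.

Likewise, C57BL/6J mice that watch others receive tones and shocks learn that fear readily, but less so if housed alone from the previous day. This too is unexplained. Both tests partly report their subjects' past.

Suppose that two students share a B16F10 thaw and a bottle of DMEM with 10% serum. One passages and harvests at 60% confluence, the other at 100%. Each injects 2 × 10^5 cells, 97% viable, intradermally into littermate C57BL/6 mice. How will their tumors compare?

Match the parts first.

| Subject | Earlier condition | Common test |
|---|---|---|
| Bacteria | Growth medium | Serum exposure |
| Mice | Housing | Fear conditioning |
| Melanoma cells | Culture density | Growth in skin |

Equal doses need not give equal tumors. In this line, crowding lowers tumor formation, probably through differentiation, so the second student should expect smaller or missing tumors and could mistake that for poor technique.

Her pellet will tend to be black, marking overgrown, dendritic cells, while her partner's gray-to-white pellet is the desirable one. Viability cannot distinguish them. She should replace a blackened culture from frozen stock, then keep it under 80% confluence at every passage.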